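Silicone sheets are meant to sample pollutants in animal tissue. I read that they also soak up fat, which brings its own pollutants and inflates the amount credited to the silicone. Organs differ in this, so each sheet needs its own correction.

Cell biologists, similarly, score non-infectious virus-like particles by how much structural protein pellets from culture fluid. A mutant making no recognisable particles can still score well, probably because protein on membrane scraps sediments too. Both totals include something besides their namesake.

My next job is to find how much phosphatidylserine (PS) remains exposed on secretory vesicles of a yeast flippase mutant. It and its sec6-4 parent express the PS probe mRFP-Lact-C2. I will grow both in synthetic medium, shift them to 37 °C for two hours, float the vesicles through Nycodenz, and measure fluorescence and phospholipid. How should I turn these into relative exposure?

I too would be naming a total after one contributor, which then gets credit for all the others. Fluorescence is my extract or pellet, and any signal independent of PS is my fat or debris. It would flatter the mutant and make the flippase seem unimportant.

Such a background does exist here, for unknown reasons. It varies with medium and, on limited evidence, reaches about two-thirds of the parent's signal in synthetic medium. A mutant reading 70% could thus retain only a tenth of its exposed PS.

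I can't weigh this contribution like fat on a sheet, so I need vesicles without PS. I'll grow sec6-4 cho1Δ, which cannot make it, with the same probe and medium, giving all three cultures 1 mM ethanolamine. For each preparation, I'll use fluorescence per phospholipid to calculate (mutant − cho1Δ)/(parent − cho1Δ).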